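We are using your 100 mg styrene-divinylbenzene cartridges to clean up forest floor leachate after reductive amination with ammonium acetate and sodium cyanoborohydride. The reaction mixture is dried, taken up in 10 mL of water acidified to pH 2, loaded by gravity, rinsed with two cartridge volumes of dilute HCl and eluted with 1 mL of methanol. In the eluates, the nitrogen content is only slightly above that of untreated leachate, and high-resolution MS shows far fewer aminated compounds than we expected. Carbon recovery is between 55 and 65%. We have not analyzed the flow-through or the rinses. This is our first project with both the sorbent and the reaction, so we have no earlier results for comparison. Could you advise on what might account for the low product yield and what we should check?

The likeliest explanation is that the products are passing through the cartridge. At pH 2 the new amino groups are protonated, so small, polar products are poorly retained on styrene-divinylbenzene. Your carbon recovery is normal for leachate and could easily hide this loss.

Collect the flow-through and rinses, and compare them with the eluate by LC-MS, since residual ammonium will swamp total nitrogen measurements. Alongside, process a known amine, such as phenylalanine, in your reagent mixture. If it breaks through, reduce the load volume and rinse with one cartridge volume of 0.1% formic acid. The fallback is mixed-mode strong cation exchange, eluted with 5% ammonia in methanol. Remove most of the ammonium acetate first by repeated freeze-drying, because it competes for binding sites.

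The second possibility is low conversion. React a model ketone, such as phenylpyruvic acid, and analyze it before cleanup. If little amine forms, use fresh cyanoborohydride in dry methanol, at an apparent pH of 6 to 7, for 48 hours. Check the dose too, since too much reagent can lower labeling just as too little does. Start at 10 moles of ammonium acetate and 2 of cyanoborohydride per mole of sample oxygen (0.5 M and 0.1 M for 2 mg/mL at 40% oxygen). The optimum may differ for leachate, so also try a fifth and five times that dose.

Finally, negative electrospray can underrepresent amines, so rerun your existing eluates in positive mode, looking for products 1.0316 Da above their precursors.

Please acidify and load in a fume hood, as residual cyanoborohydride can release hydrogen cyanide, and treat the flow-through as cyanide waste.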